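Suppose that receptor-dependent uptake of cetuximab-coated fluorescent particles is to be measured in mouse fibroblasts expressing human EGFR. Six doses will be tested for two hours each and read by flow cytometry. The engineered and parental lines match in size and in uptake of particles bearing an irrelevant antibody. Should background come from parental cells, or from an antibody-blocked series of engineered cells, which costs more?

One might fear that engineering has made the cells generally more prone to take up particles, but their matched uptake of control particles answers that.

A subtler issue arises whenever an unmodified host stands for zero: it may possess a native version of the introduced function, so that real activity is subtracted as background. Parental hamster cells, for example, can stain for EGFR and give a small cetuximab-blockable signal, probably through their own receptor. With them, both lines need blocking before any signal is called nonspecific.

For this to happen, however, the targeting antibody must recognise the host's receptor. These fibroblasts come from a mouse, and cetuximab doesn't bind mouse EGFR, however much is present. Use the parental cells. Correct each line for its vehicle fluorescence, then subtract parental from engineered signal at each of the six doses.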